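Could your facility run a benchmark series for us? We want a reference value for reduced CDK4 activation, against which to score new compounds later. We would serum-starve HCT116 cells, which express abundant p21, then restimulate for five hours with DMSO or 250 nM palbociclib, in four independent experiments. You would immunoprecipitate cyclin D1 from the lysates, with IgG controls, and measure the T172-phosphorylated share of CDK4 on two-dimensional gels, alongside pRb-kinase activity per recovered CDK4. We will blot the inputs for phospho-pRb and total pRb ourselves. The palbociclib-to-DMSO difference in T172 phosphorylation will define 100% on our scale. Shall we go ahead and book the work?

The number that would anchor your scale is a fall in T172 phosphorylation, so it matters where palbociclib acts. It occupies the ATP site of CDK4 and stops the kinase from phosphorylating pRb. T172 is phosphorylated upstream, by CDK-activating kinase, and blocking CDK4's own catalysis need not prevent that. Your input blots could therefore show a convincing loss of phospho-pRb while the phosphorylated share of CDK4 barely moves.

Could an indirect effect supply the difference? Prolonged arrest might alter CDK4 activation, but five hours after restimulation both groups should still be largely in G1. Abundant p21 doesn't guarantee a fall either. It stabilises cyclin D1–CDK4 and influences its phosphorylation, and the drug may change which complexes you recover, but that could move the share in either direction. You would then be dividing every future compound's effect by a small number of uncertain sign.

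The kinase assay is not a safe fallback. Palbociclib binds reversibly and can be lost during lysis and washing, so complexes that were inhibited in the cell may be active on the beads. Any remaining inhibition could reflect carried-over drug. The IgG controls deal with nonspecific recovery, and four experiments should give a reasonable estimate of variability, but neither can create a difference that the treatment doesn't produce.

A better candidate for the reference is a selective CDK7 inhibitor, added at restimulation, because it targets the activating step. It still has to prove itself in these cells, since it could also reduce cyclin D1 and leave too little complex to measure.

So let's hold the full booking and run one pilot with DMSO, palbociclib and the CDK7 inhibitor, using the two-dimensional gels and your input blots. If CDK7 inhibition clearly lowers the phosphorylated share with adequate CDK4 recovery, we will book the four experiments with that as 100%. If it doesn't, we should score your compounds as changes from DMSO, without a reference drug. I would not define the scale by palbociclib.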